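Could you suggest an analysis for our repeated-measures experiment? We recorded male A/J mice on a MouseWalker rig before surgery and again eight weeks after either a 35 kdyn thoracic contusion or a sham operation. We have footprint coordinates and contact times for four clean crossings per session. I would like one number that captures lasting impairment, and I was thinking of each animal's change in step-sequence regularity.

Healthy A/J mice already step irregularly, with regularity near 50%, so mild injury may barely move that score. Subtracting baseline cannot restore its sensitivity.

Use girdle support: 100 × time on just both forepaws or just both hindpaws / time analyzed. It can capture shifted weight bearing despite disordered steps. Keep four-paw support secondary. Average each session's crossings, then compare changes between injured and sham mice, two-sided, with and without speed adjustment. Evidence for this choice is limited, so check that it separates your groups and agrees with open-field scoring.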